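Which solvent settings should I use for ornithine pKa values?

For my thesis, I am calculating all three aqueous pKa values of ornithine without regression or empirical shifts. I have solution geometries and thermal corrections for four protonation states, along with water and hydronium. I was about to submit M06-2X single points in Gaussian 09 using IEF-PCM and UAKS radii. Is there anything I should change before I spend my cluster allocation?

Yes, change to D-PCM and turn on escaped-charge compensation. Density extends beyond the cavity, notably for zwitterions and anions, and PCM formulations treat it differently. Your planned combination can overshoot by about two pKa units. Compensated D-PCM tends to be half a unit to one unit more accurate, whereas uncompensated D-PCM offers no such benefit.

Submit `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` and list `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` in the trailing PCM input. Look for compensation, cavitation, dispersion and repulsion in the output. Resist enlarging the basis, which usually makes the overshoot worse.

Use those settings for water and hydronium too, and add your thermal corrections. For each proton transfer to water, pKa = ΔG/1.364 − 1.74 (kcal/mol, 298 K, all species at 1 M). As a check, autoionization should give about 15–16 from pKw = ΔG/1.364 − 3.48.

The evidence covers only amino acids, and side chains can still miss by around three units. Run lysine alongside and compare each group's signed error before trusting your numbers.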